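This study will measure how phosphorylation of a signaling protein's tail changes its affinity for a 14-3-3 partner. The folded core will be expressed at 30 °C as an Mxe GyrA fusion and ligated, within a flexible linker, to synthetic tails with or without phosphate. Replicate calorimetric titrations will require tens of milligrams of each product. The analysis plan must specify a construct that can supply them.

End the core with Gly directly before the intein. The table favorites, Lys, Arg and Gln, can lose nearly half the fusion to hydrolysis before harvest, leaving too little for replicate titrations, whereas Gly usually loses a tenth or less. Release it with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Because evidence is limited and varies between laboratories, pilot it beside a backup junction. Compare mass-corrected fusion and free intein bands on a thiol-free gel, and confirm ligation before scaling up.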